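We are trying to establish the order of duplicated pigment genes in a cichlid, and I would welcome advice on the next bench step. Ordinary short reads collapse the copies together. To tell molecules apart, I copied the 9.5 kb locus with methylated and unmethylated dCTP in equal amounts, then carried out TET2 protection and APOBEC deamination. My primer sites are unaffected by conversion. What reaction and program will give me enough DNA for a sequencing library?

Get the 5-methyl-dCTP back out of the freezer, because you should amplify with it too. A conventional nucleotide mix can leave you with an empty lane when the converted template approaches 10 kb. Adding the methylated form can turn that into a good yield, and it will not erase your molecular labels.

Pick a long-range enzyme that accepts it and reads through uracil. Combine enzyme and template in 50 µl of 1× buffer with about 2 mM total magnesium and 0.3 µM of each primer. Supply dATP, dGTP and dTTP at 200 µM each, and split the cytosine supply into 100 µM dCTP and 100 µM 5-methyl-dCTP.

Heat to 94 °C for two minutes. Then repeat 94 °C for 15 seconds, annealing for 30 seconds, and 65–68 °C for 10–15 minutes.

Experience with this rescue is narrow, so test your fish locus beside a conventional reaction. Examine aliquots from 15 to 30 cycles, and stop as soon as the 9.5 kb band is sufficient. If it stays faint, try other methylated fractions first.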